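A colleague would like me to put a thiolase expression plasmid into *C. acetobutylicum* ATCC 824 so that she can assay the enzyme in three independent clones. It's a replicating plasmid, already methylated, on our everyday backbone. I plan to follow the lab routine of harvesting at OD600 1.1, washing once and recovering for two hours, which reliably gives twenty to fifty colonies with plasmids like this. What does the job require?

The classic preparation is the usual choice, and its weakness is low yield. That matters when a project needs large numbers of transformants, or uses a knockout vector that can't replicate. For those jobs I would turn to harvesting at OD600 0.2–0.25, washing twice, adding 10% DMSO and recovering for at least four hours. With a methylated replicating plasmid, that combination can give thousands of times more colonies, though labs differ in what they get.

Here she wants three clones of a replicating plasmid, and our routine dependably supplies twenty or more. Thousands of extra colonies would add nothing to her assay, so I have no reason to change methods or compare them.

I'll grow the culture anaerobically to OD600 1.1, wash it once in cold buffer and pulse it with her methylated DNA. After the normal two hours, I'll plate on selective medium. Then I'll restreak six colonies to allow for spares, confirm the plasmid as we always do, and hand her three clones.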